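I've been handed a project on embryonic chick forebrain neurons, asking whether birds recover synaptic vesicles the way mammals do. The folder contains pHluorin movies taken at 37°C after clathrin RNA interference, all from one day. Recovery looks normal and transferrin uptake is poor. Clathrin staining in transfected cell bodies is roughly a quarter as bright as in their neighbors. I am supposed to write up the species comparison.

That remaining quarter is what catches my eye. Mouse neurons can also retrieve almost normally at that level, with transferrin uptake already crippled. Their retrieval collapses nearer an eighth, including at physiological temperature. So I have no species difference yet, and the transferrin control cannot tell me the knockdown went far enough.

I need cultures that reach a tenth of normal clathrin or less, with daily samples on the way down because a few percentage points may matter. For each sample I'll take the background-corrected staining ratio of transfected to untransfected somata, along with uptake and retrieval. I'll normalize movies as (F − baseline)/(peak − baseline) and use the initial slope. Then I'll plot each process against remaining protein and compare species on that axis.

Should retrieval stall, I'll try wild-type rescue, check that bath acid quenches the signal, and stain other endocytic proteins. Should it hold, I'll claim tolerance only down to my lowest measured level. Even the mammalian literature is mixed, so I must find the chick threshold myself.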